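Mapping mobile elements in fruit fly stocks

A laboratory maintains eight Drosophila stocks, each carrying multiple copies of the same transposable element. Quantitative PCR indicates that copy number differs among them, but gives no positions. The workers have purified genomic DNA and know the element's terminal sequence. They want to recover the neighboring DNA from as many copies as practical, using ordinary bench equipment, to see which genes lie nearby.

Two PCR rounds can recover these flanks. The decisive setting is the number of cycles in which a degenerate walking primer is allowed to anneal.

1. Design a primer pointing out of the element, with 26–32 matching bases melting at about 65°C or higher. Add a 5' tail of about 19 bases.
2. Prepare at least four walkers, each comprising the same tail, ten degenerate bases and a 3' six-base palindrome, preferably GC-rich.
3. Mix 30–40 ng DNA with 0.2 µM element primer and 0.3–0.5 µM of one walker. Use Taq, since proofreading may damage the palindromic anchor. Also set up each primer alone.
4. Perform about 20 cycles with annealing and extension at 72°C to accumulate flanking strands linearly.
5. Perform one to three cycles with annealing at 55–65°C. Five is the upper limit.
6. Dilute every reaction 20- to 30-fold into fresh mix with 0.4 µM tail primer, and perform 23–29 two-step cycles at 70–72°C.
7. Run a gel. When discrete bands appear only with both primers, expect them to be junctions.
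8. Clone the bands, whose identical ends prevent sequencing directly with the tail primer. Check that element sequence extends beyond the primer and into the flank.

It may seem that fragments with walkers at both ends should swamp the reaction, given their many potential sites. However, each walker variant is present at only about half a picomolar. If priming has a small probability p, junctions form in proportion to p and background in proportion to p². Additional permissive cycles wear away this advantage.

Accordingly, answer walker-only bands or heavy smears by shortening step 5, and save nesting for background that persists. Bands from the element primer alone suggest inverted copies or mispriming. If known insertions are missing, lower the annealing temperature in step 4.

The mechanism is inferred, and experience is confined to one maize element family, so step 8 matters in flies. Some copies may escape detection.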